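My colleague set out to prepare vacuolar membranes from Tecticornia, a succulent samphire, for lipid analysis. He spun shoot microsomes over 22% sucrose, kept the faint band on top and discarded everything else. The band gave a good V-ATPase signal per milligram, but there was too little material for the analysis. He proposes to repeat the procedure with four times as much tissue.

He should find out where the rest of the V-ATPase went before scaling up. A good signal per milligram shows enrichment but says nothing about recovery, and he may have discarded most of the tonoplast. In Salicornia bigelovii shoots, this membrane has an estimated density of 1.11–1.13 g/mL, well above the 1.09 g/mL of his cushion. Whether Tecticornia is similar needs checking.

I would match the buffer to the sap's osmolality and put fresh microsomes on a continuous gradient of 20–45% (w/w) sucrose. After about 14 hours at 100,000 × g and 4°C, he should divide it into twelve equal fractions, read their sucrose by refractometry and blot equal volumes for V-ATPase. Dividing each signal by the total will show where the bulk lies.

He can then set layers on either side of that peak. If it spanned 26–31%, for example, he would try 24% over 33% and take the interface. Because foreign membranes would distort his lipid profile, he should also check thylakoid, plasma membrane, mitochondrial and endoplasmic reticulum markers.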